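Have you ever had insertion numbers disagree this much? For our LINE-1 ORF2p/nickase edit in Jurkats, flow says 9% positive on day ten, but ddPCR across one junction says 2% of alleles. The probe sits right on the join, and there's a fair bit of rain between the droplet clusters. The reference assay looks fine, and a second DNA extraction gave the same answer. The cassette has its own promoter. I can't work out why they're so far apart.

A gap that size is plausible, and much of it is probably units. Flow counts cells, so 9% with one insertion each means 4.5% of alleles at two copies per cell, or about 2.3% at four. Jurkat stocks vary in ploidy, so check yours by DNA staining against a diploid control, and compare target and reference copy numbers in parental DNA.

My best bet for any remaining gap is imperfect junctions. ORF2p can leave extra bases or deletions, which would weaken or abolish probe binding while the cassette still expresses. That fits the rain and the clean reference. Check which end you're probing: the first-strand junction tends to be less accurate, apparently because ORF2p can start on the template's poly(A) tail. Move the probe about 100 bp inside the cassette, keep one primer in the genome beyond any template homology, and assay both ends.

Next is expression from elsewhere, since the promoter also works at off-target insertions. If ORF2p's endonuclease is active, an endonuclease-dead version should reduce those. If you delivered plasmid, some may linger, so repeat flow around day 21. Poor amplification could also cause rain. Try a 55 to 65°C annealing gradient with a two-minute extension and a synthetic perfect junction as the control. If that rains too, fix the assay first.

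The quickest way to separate these is to sort positive cells and run the old assay, the redesigned one and an internal cassette assay. One on-target copy per cell should read about 50% against a two-copy reference, or 25% against four. Recovery with the moved probe points to imperfect joins, while cassette copies well above both junctions suggest off-target copies or plasmid. Include no-guide and RT-dead transfections next time to measure that background.

Sequence both junction amplicons too, without tight size selection, so you keep the longer products. If you find A/T runs or sequence from just before the tail, try lengthening a short first-strand primer binding site to about 30 nt. If it's still ambiguous, genotype about 20 positive clones across the whole insertion. For now, report the two numbers separately, and don't move the threshold into the rain to make them agree.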